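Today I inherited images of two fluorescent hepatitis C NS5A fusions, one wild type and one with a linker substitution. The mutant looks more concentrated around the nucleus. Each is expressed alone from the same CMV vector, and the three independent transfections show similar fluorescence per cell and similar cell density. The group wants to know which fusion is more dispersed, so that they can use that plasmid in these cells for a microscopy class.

Could something besides the substitution explain the difference? With replicons, I would worry that a weak mutant looked odd simply because it copied less RNA. I would then image it during replication beside unrelated mutants with equally reduced replication and protein levels. A plasmid result would only complement that comparison, since NS5A patterns don't always carry over between systems.

Here, though, NS5A is expressed alone. There is no viral polymerase and nothing is replicating, and the class will use these very plasmids. Expression and density are comparable too. Impaired replicon controls would answer nothing I've been asked, so the direct comparison stands.

I'll pick positive cells at random, measure the shortest distance from each punctum to the nuclear edge and take a median for each cell. Then I'll compare the fusions across transfections and recommend the more dispersed one. Labs have had mixed results with NS5A plasmids, so I'll check that the ranking holds in all three of ours. My description will apply to this vector in these cells.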